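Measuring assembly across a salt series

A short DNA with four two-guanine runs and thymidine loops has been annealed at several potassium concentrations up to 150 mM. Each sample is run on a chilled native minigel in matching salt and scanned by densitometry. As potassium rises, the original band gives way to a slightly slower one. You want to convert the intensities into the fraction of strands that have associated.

The usual calculation counts the slower band as dimer, but loop topology alone can make a two-tetrad monomer trail its unfolded strand. You may be measuring folding. Before fitting, look for melting hysteresis near the loading concentration (295 nm, 0.2°C per minute), which points to multimers. By NMR, two-tetrad monomers show several imino peaks above 12.0 ppm and lose all imino signals immediately in D2O. In mixtures, their peaks gain relative intensity when DNA or potassium is diluted tenfold. Multimers in a concentrated NMR sample may be negligible in your lanes.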